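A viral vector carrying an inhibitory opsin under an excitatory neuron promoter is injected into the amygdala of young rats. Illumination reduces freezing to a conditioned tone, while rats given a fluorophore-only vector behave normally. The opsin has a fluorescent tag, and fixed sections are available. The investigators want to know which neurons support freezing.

Light inhibits whichever cells express opsin, whatever the promoter is called. If the illuminated region contains N cells of a type and a fraction c express it, cN are exposed to inhibition. Behavior reflects all exposed types together, so it cannot identify the responsible one. Therefore, classify cells in these sections using independent markers. For each type, calculate coverage, c, as tagged cells divided by N. Specificity is the excitatory cN divided by the sum of cN across types. Name every substantially tagged type as a candidate until a verified, narrower vector separates them.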